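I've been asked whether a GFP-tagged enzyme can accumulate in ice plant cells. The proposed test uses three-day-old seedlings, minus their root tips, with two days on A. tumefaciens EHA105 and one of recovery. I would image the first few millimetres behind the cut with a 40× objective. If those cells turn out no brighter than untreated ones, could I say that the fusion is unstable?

My field of view would be chosen by where I'd damaged the specimen. Damage can assist a process whose outcome shows up in another part, perhaps a more receptive one, so an empty field needn't mean that anything failed. Dark root cells might never have made the fusion, and I'd be blaming degradation for the absence of synthesis.

So I couldn't say that. With EHA105, these seedlings express mainly in their cotyledons, and roots give no GUS stain, despite the benefit of removing the tip. I'll still make the cut, but I'll mount cotyledons from a dozen or so seedlings, with untreated ones for autofluorescence and a free-GFP control. A parallel intron-GUS batch should confirm the organ. Instability becomes worth pursuing only if cotyledons contain the fusion's transcript and stay dark while the free-GFP cotyledons glow.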